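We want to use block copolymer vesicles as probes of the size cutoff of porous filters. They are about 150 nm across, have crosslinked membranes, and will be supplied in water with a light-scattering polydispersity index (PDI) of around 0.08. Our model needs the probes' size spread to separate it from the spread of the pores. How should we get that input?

People will warn about vesicles rupturing in the pores, but crosslinking largely answers that. The larger issue is that your model needs a real distribution, and all you have is a summary of collective behaviour. Summaries that give some individuals more weight than others generally can't be converted back into a head count.

The tempting conversion is √0.08, or 28%. Yet vesicles with that PDI can have half that spread, or slightly more than it with small spheres mixed in, probably because light scattering weights particles so unevenly. Overstate the probe spread and your pores will look too uniform. Miss the spheres and their passage could look like leakage.

Being under 0.1 doesn't make your probes narrow, and no fixed factor repairs √PDI. Check for spheres by transmission electron microscopy. Then collect small-angle X-ray scattering at about 1% w/w, extending below q ≈ π/R for mid-membrane radius R. Fit a vesicle model with independent Gaussian spreads in radius and thickness, include smearing, and give your model the distribution of outer radii, adding half the membrane thickness and the corona thickness to the fitted R.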